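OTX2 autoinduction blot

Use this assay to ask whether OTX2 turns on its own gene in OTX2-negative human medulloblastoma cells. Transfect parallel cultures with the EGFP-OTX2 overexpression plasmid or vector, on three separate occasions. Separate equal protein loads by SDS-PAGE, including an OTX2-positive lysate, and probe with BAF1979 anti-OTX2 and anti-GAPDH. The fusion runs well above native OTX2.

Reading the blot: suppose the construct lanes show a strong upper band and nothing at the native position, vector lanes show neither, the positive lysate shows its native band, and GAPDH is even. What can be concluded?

I first ask what EGFP does besides moving OTX2 up the gel. It could obstruct DNA binding or a partner interaction, and a strong band proves expression without proving activity. To explain a completely empty native position, though, it would have to remove most of the protein's function. OTX2 binds DNA through a compact homeodomain flanked by flexible regions, an arrangement that usually tolerates a terminal fluorescent tag. Some weakening is plausible, but an inert fusion is the less likely explanation. Nuclear fluorescence and an OTX2-responsive reporter would check this if I wanted to make a broader claim.

Next I consider transfection, which stresses cells and reaches only some of them. Untransfected cells dilute any induced protein, but they dilute the fusion equally, and that band is strong. I could miss slight induction or a response in rare cells, but substantial induction among the expressing cells should be visible.

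Then there is the antibody. BAF1979 is biotinylated, so streptavidin detection could also reveal endogenous biotin-containing carboxylases, some running not far above the fusion. Those would appear in the vector lanes too, which lack the upper band, so they don't explain it. The positive lysate shows that native OTX2 transfers and is detected, and even GAPDH argues against underloading.

I conclude that the fusion was expressed and did not induce detectable endogenous OTX2 protein in these cells by the time of harvest. The likeliest reading is that supplying OTX2 is not sufficient to switch on its silent gene under these conditions, and I would report that, naming the tagged construct. This leaves open whether OTX2 helps maintain its own expression in OTX2-positive cells, where the locus is already accessible and the necessary partners are present.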